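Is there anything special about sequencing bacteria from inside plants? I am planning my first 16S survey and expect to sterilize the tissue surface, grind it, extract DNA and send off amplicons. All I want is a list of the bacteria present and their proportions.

Most people choose chloroplast-discriminating V5–V7 primers and size selection, since 16S primers also copy organelle genes. That nearly clears host reads in poplar but leaves over 90% in tomato galls, so first sequence three extracts and a blank that way.

If host reads remain plentiful, add host-matched blocking oligos with 3′ C3 spacers to the first PCR, targeting whichever organelles show up. Gains differ from lab to lab, and blockers may slightly skew profiles. Compare against unblocked libraries, and adopt blocking if the bacterial share climbs without taxa consistently vanishing.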